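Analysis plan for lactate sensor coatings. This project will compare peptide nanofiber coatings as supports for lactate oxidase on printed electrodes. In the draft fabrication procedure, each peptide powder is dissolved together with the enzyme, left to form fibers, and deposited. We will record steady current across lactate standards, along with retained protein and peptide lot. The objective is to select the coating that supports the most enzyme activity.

Ranking these currents directly could reject an excellent coating because its unassembled peptide inhibited the oxidase, while favoring an older lot that had partly assembled in storage.

Such inhibition is unconfirmed for this enzyme, so we will first compare its solution activity without peptide, with fresh monomer, and with purified fibers at equal peptide concentration. If monomers inhibit, we will grow all fibers without enzyme, ultracentrifuge them, discard the liquid, and resuspend them before adding oxidase. The ranking will then use only electrodes made this way, replicated across independent lots.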